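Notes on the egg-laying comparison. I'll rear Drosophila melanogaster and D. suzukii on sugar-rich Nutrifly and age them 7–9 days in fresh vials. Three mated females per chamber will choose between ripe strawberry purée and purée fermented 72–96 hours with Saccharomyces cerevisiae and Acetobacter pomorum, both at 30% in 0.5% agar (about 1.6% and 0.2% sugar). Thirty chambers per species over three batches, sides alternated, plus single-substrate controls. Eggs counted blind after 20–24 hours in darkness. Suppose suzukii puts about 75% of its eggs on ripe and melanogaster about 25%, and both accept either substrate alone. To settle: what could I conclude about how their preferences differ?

My first question is whether egg placement could reflect an inability to use one substrate. If fermented purée stopped suzukii laying altogether, or set into a gel that one species couldn't use, the split would say little about choice. But both species accept either substrate alone, so that explanation is weak. Acidity could alter the firmness of the agar somewhat, but both gels are soft at 0.5%, and both species face the same pair.

Next I wonder whether rearing on sugar-rich food could create the difference. Diet can shift sugar sensitivity, and the species might respond differently to it. Yet they share the same food and ageing, and diet would have to move them about 50 percentage points apart, to opposite sides of indifference. That seems unlikely, particularly when the direction fits suzukii's use of ripening fruit and melanogaster's use of fermenting fruit. It only reminds me that I'm describing these strains under these conditions.

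The more relevant limit is what differs between the purées. Fermentation cuts sugar about eightfold, but it also adds ethanol, acetic acid, microbes and volatiles. Any of these could be large enough to steer laying. That doesn't weaken a comparison of ripe with fermented fruit, since those changes are what fermentation consists of, but it prevents me from naming the cue. Nor can I separate attraction to one side from avoidance of the other.

I could conclude that the species have opposite relative egg-laying preferences in this assay: suzukii favours ripe strawberry by about three to one, and melanogaster favours fermented by about three to one. Taking ripe minus fermented eggs over the total, the preference indices are about +0.5 and −0.5. The single-substrate controls support reading this as a choice between acceptable sites. To claim that sugar drives it, I would need a further experiment, such as restoring the fermented purée to 1.6% sugar and seeing whether the choices shift.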